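When does a blank mean that nothing is there? In sections of young oat grain, certain layers barely bind an antibody to xylan, a cell-wall carbohydrate. After alkali treatment they bind it strongly. The xylan was there throughout, probably screened by acetyl groups.

A mosquito gut carrying many malaria parasites can also stain blank, if it is fixed with paraformaldehyde before a certain antibody is applied. Fixation probably distorts the antibody's binding site. Uninfected controls give no warning, since they are blank too. Both methods confuse an unusable site with a missing target.

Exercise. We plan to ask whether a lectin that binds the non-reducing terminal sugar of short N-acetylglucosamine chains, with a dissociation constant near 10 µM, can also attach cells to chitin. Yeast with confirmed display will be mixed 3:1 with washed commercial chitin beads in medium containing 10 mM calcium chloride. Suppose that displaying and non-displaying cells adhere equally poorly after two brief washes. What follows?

Solution. The assay detects a polymer through just one of its features. Wherever that feature is obstructed, the polymer will seem to contain no ligand. The lectin stands in for the antibodies, and chitin's crystalline packing for the covering on xylan. With one suitable end per chain, there are probably too few in reach to hold a cell. Non-displaying yeast, like uninfected guts, cannot expose this failure. Concluding that the lectin cannot attach cells to chitin would therefore be unjustified.

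Such cells can ignore untreated beads yet coat partially digested ones, so include a chitinase treatment, whose internal cuts supply fresh ends. Reserve some beads, and incubate the others with mixed endo- and exochitinases. A provisional range is 0.1–1 mg/mL at pH 6 and 25 °C, sampled at 15, 60 and 240 minutes. Wash out the soluble products, which compete for the lectin. Test both strains on digested and reserved beads, counting about ten fields each. A working lectin should give strong attachment only where displaying cells meet digested beads.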